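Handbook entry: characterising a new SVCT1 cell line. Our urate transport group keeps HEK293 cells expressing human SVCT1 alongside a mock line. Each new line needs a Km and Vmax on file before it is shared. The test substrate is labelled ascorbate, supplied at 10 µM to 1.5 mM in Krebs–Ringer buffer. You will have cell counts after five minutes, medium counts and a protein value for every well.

1. Run the whole concentration series at pH 7.4, because ascorbate dissolves easily throughout this range. A change of buffer is called for when the substrate is urate, which is hard to dissolve at the millimolar levels SVCT1 requires. Five-minute urate uptake is about the same at pH 10, so that series can move there after a tracer check. Here there is no solubility problem to solve, and urate's pH profile cannot be assumed for ascorbate.
2. Prepare solutions just before use, because ascorbate oxidises. Keep sodium constant, because it drives transport.
3. Confirm that uptake is still linear at five minutes, so that you measure initial rates.
4. Divide cell counts per milligram of protein per minute by counts per microlitre of medium to obtain clearance. Subtract mock clearance to remove background uptake.
5. Multiply net clearance by concentration, S, and fit v = Vmax × S/(Km + S). Check that the highest concentration lies well above Km, since otherwise the fit is poorly constrained. File the constants as pH 7.4 values.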